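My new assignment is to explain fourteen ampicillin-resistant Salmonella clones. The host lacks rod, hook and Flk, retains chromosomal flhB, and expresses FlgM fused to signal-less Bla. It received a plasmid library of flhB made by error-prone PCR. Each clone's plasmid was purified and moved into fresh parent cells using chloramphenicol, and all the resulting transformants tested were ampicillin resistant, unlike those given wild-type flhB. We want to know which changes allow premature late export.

The natural first move is to sequence the flhB inserts, and I see no reason to do otherwise. I would hesitate if these were simply rare spontaneous survivors from a strain with two flhB copies. In that setting, chromosomal secY prl mutations can send the reporter through Sec, and faulty FliP, FliQ or FliR can let FliK cause switching without a hook.

Here, though, resistance travels with purified plasmid into fresh cells that were never selected on ampicillin. A chromosomal secY or pore mutation would have stayed behind, and the wild-type plasmid does not produce the effect. The cause is on the plasmids, so I have no need to map the original hosts.

I will sequence all fourteen inserts with their promoters and group identical alleles. Where an insert has several changes, I will rebuild them singly in clean vector. Then I will measure ampicillin minimum inhibitory concentrations beside wild-type flhB and empty-vector controls at equal induction. Finally, I will place the effective changes on the FlhB domain map, noting any that remove the cleaved domain.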